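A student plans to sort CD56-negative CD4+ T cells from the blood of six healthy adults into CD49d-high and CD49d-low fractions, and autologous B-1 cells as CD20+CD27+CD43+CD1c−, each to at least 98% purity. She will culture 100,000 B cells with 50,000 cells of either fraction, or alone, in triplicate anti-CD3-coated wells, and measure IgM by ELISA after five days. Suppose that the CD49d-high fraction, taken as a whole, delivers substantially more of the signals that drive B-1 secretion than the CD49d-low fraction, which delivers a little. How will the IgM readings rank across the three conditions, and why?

Let's imagine that the purity checks and B-cell-only wells look fine, yet we reach the wrong conclusion. What could they have missed? One candidate is the makeup of the CD49d-high gate, which could include follicular helper-like cells that supply much of the help. That would matter if we claimed that CD49d itself, or every cell bearing it, was responsible. But our premise concerns the fraction as a whole, and any such helpers belong to that fraction. Even if they supplied all of its advantage, the ranking would hold.

Working back to the B cell sort, we might also collect B–T doublets, because T cells carry CD27 and CD43. Those T cells would respond to anti-CD3 and could raise the baseline. With ordinary singlet gating and 98% purity, though, we would expect roughly a couple of thousand contaminants at most, against 50,000 added T cells. They would also be shared across all three conditions. To hide the difference, they would have to deliver nearly maximal help by themselves, which is unlikely.

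So we expect the most IgM with CD49d-high cells, less with CD49d-low cells, and the least with B cells alone. Coated anti-CD3 activates both T cell fractions without requiring specific antigen, and five days allows their different contact and cytokine signals to show up as accumulated antibody. The B-cell-only wells should still contain some IgM, because these cells secrete it spontaneously. The CD49d-low wells should sit slightly above that baseline, perhaps overlapping it in some donors, with the CD49d-high wells clearly above both.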